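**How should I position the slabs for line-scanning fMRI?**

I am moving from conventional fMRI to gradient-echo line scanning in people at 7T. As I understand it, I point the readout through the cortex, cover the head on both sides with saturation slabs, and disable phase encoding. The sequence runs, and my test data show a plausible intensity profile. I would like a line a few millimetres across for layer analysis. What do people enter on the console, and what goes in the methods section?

**Best answer**

Enter a gap that you have calibrated, and report the width you measured. The boxes on the console have crisp edges, but head-covering slabs do not. Simply spacing them by your desired width can give a line several times too broad, and the resulting profile may still look plausible.

You cannot safely borrow a setting, either. A +4 mm gap gives roughly 7–9 mm on some systems, while others only get there with overlapping slabs. Nobody has established exactly why, so test yours.

1. Restore phase encoding, retain your functional timing, and take an unsaturated reference.
2. Position slabs of thickness T at ±(T + G)/2, with the gap G initially at or a little above your target width.
3. Lower G and image again. Go below zero if needed, provided enough centre signal survives. At −4 mm, each inner edge passes the midline by 2 mm.
4. Average around ten cross-line profiles at each setting. Measure full width at half maximum (FWHM) and centre signal relative to the reference. Also divide outside signal by total signal, using both FWHM and target boundaries, since FWHM alone favours broad lines.
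5. Save the narrowest setting with adequate temporal SNR.

Narrowing costs signal, and even a positive gap can remove a third or more. Expect to settle at 6–9 mm, which is fine for broad activation in cortex that stays flat over that distance.

Getting a useful 4 mm takes pulse programming. Use two inner Shinnar–Le Roux bands 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). Add two outer bands (120 mm, product 2.7, 3.8 ms, 120°), keeping their soft edges clear of the line. Root-flip the pulses to cut peak power, and use a TR near 250 ms, as SAR becomes restrictive around 200 ms.

With either design, check a saturated, phase-encoded image every session for width, centring and leftover fat.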